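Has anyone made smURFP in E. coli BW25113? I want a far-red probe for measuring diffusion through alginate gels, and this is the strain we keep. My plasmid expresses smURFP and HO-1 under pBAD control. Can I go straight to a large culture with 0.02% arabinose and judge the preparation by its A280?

A280 also counts chains that have no biliverdin and cannot fluoresce, and under strong induction those can be the majority, even with HO-1. In TOP10, cutting arabinose from 0.02% to 0.002% can lift loading from around 20% to around 90%. Treat those numbers as provisional, and whether BW25113 behaves likewise is an open question.

Purify a small batch at each concentration, then compare A642/A280 for loading alongside total protein, which you should expect to drop. Scale up with less arabinose if it gives a better ratio and sufficient probe. If 0.02% already loads well enough, keep it.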